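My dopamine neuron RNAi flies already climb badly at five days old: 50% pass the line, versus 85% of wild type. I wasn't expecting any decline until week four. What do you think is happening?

I'd suspect genetic background or one of the transgenes before early degeneration. Climbing varies a lot between strains, and wild-type flies often outperform transgenic stocks, so that comparison can't yet implicate the knockdown.

Cross the driver and the RNAi line separately to the RNAi library's host strain, and cross the driver to a control hairpin, such as one against luciferase. Test these beside your knockdown at five days, using about ten vials of ten flies, matched for sex, rearing density and time of day, and at least 24 hours after CO2. If a control also scores near 50%, that's your likely explanation, and you should backcross for five or six generations or change lines.

If only the knockdown is poor, the next candidate is a developmental effect, since common dopamine drivers are active long before adulthood. Check for unexpanded wings or abnormal legs. Then add tub-GAL80ts, rear at 18 °C and move adults to 29 °C, along with controls, because warmth speeds aging. An off-target effect is also possible, so confirm with a second, nonoverlapping hairpin or an RNAi-resistant rescue.

An early deficit that survives those tests may mean the neurons simply need the gene to function. Keep your current flies and test them weekly: a steeper decline than in matched controls, with falling dopamine neuron counts, would support degeneration.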